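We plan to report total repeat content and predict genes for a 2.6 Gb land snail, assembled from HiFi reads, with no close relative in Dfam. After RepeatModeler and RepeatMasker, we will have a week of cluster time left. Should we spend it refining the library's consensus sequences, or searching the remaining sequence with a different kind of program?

Your total covers several kinds of sequence, yet rests largely on one way of recognising them. Variants lacking the feature that a detector needs get recorded as absent. Sugar analysts meet this with an enzyme that clips galactose from chain ends: in zebrafish eggs, galactose attached to another galactose resists it and goes uncounted, although ordinary controls work.

Your resistant form is the long satellite array. Library discovery targets interspersed elements, and RepeatMasker's own tandem search targets short units, so most tandem sequence can go unreported. Polishing the library is unlikely to close that gap.

Take the second route. Hardmask interspersed repeats in a copy, then run Tandem Repeats Finder by scaffold with `2 7 7 80 10 50 500 -d -h -l 10`. Use any spare time for HiTE, because class percentages can disagree between pipelines with similar totals. Merge the tandem and RepeatMasker intervals, divide their combined length by assembly length, and softmask the original with that union before predicting genes.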